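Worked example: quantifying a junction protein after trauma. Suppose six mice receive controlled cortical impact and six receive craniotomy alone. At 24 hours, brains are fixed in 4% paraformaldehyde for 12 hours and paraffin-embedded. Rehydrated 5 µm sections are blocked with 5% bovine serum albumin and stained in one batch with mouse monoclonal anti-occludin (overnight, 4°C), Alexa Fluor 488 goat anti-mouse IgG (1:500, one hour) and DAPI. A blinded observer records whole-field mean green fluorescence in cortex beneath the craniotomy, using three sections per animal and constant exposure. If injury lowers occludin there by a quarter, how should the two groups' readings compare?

I need to count everything the green secondary can bind. It recognises the anti-occludin antibody, but also the mouse's own IgG. Cortical impact opens the blood-brain barrier and causes bleeding, so by 24 hours IgG has soaked into precisely the cortex being measured. Fixation holds it there, much of it remains detectable after paraffin embedding, and albumin blocking does not mask it. Even perfusion would only clear the vessels.

Is there enough to matter? Plasma IgG is roughly 10 µM, so tissue reaching just 1–10% of that holds 100–1,000 nM. Occludin is concentrated in thin junctional lines on vessels occupying a percent or two of cortex, and I would roughly guess nanomolar to tens of nanomolar when averaged over the field. Leaked IgG could easily match or exceed it. The secondary, at roughly 25 nM in a droplet far larger than the section's volume, is plentiful enough to reveal both.

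I also have to ask how small the wanted change is. If occludin supplies a generous fifth of sham whole-field fluorescence, losing a quarter takes the reading from 100 to 95. Just five extra units from IgG would erase that. No antigen retrieval is listed, which probably shrinks the occludin contribution further. Craniotomy alone may cause slight leakage, but far less than impact, so the shams cannot cancel it.

I therefore expect the injured group to read brighter than the shams, despite having less occludin, with diffuse parenchymal staining and perhaps bright damaged cells. Adjacent injured and sham sections stained with secondary alone should expose this. To measure occludin, I would use antigen retrieval and a rabbit primary with a secondary cross-adsorbed against mouse IgG, then quantify within vessels outlined by a lectin or a non-mouse endothelial antibody.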